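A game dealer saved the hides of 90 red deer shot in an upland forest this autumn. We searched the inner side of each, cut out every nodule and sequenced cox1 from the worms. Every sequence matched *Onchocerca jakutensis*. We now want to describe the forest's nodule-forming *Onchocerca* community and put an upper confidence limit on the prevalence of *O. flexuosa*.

Follow a worm from the deer to the sequence file. Its host must be infected, which has probability p. Its nodule must then be on the material searched, be noticed and be identified. Let s be the probability that this happens at least once in an infected deer.

The chance of no positives among n independent animals is (1 − ps)^n, or about exp(−nps). Setting this to 0.05 gives nps ≈ 3, so the upper 95% limit is

p ≈ 3/(n × s).

The familiar answer, 3/90, assumes that s is 1. But skinning sorts these species. *O. jakutensis* nodules adhere to the hide, while *O. flexuosa* nodules mostly remain in the fascia of the back muscles. For *O. flexuosa* on hides, s is unknown and may approach zero, at which point the formula excludes no prevalence at all. Better sequencing cannot recover nodules that stayed with the dealer.

You should therefore give no limit. Report the proportion with confirmed *O. jakutensis*, and say that *O. flexuosa* was inadequately sampled and could be common. The design for next season follows from the need to raise s:

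1. Choose deer regardless of visible nodules, attend skinning before any trimming, and pair each hide with its carcass.
2. Search the inner hide, especially the lower back and thighs.
3. Search the carcass fascia from shoulder blades to sacrum, and the thighs.
4. Record surface and body region for each nodule, marking missing surfaces as unexamined.
5. Identify worms from both surfaces by morphology and cox1 or nd5, because position does not prove species.
6. Calculate each prevalence among deer examined in the appropriate tissue.

The evidence for this separation is limited, and s may depend on skinning technique. Tabulate species against surface to see how cleanly they separate at your dealer's premises.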